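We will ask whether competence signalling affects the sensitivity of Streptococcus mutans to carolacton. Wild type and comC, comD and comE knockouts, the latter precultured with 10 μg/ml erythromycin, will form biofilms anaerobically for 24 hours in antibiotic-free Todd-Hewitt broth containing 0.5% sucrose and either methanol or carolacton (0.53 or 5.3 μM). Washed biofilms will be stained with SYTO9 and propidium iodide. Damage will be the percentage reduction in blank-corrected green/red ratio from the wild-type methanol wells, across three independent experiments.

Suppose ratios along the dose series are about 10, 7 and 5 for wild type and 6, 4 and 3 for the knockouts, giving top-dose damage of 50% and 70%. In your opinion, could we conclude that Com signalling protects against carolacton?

The knockouts already have a green/red ratio of 6 in methanol, against 10 for wild type. Because damage is calculated from the wild-type control, they score 40% damage before receiving any carolacton. Their top-dose value of 70% combines this starting difference with the drug's effect.

Comparing each strain with its own methanol wells removes the apparent protection. Wild type falls by 30% at 0.53 μM and 50% at 5.3 μM. The knockouts fall by 33% and 50%, which is essentially the same proportional response.

These data therefore would not support the conclusion that Com signalling protects against carolacton. They would show that the knockout biofilms stain differently without treatment, possibly because of altered membrane integrity, extracellular DNA or a lingering effect of the erythromycin preculture.

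I recommend normalising each strain to its own vehicle control within each experiment, reporting the baseline ratios separately, and testing for a strain-by-dose interaction on log-transformed ratios. On the figures given, carolacton halves the ratio at the top dose with or without Com signalling.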